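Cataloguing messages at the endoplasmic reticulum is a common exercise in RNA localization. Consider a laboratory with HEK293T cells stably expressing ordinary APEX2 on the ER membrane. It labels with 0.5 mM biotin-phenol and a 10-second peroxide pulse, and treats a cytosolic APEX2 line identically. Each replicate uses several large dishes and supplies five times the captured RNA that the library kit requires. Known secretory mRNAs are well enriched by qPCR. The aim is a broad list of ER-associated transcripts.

Probe dose deserves attention when too little RNA is recovered, as often happens with scarce cells. The remedy then is 5 mM biotin-aniline, which increases recovery while preserving the spatial specificity that 5 mM biotin-phenol erodes. Here, every replicate already supplies a surplus. Extra yield need not reveal more transcripts, and the existing conditions give good specificity and broad coverage at the ER. The laboratory should therefore prepare libraries from the material in hand, sequence them, and identify transcripts enriched over the cytosolic reference as usual.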